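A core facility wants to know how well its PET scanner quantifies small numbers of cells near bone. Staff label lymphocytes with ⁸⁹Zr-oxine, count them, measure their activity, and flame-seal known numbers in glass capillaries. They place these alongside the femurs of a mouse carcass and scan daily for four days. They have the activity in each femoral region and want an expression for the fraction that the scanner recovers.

In a living mouse, zirconium released by dying cells circulates and deposits in bone, which calls for deferoxamine dosing. Here the cells are sealed in glass, so all the metal stays where it was placed, and no chelator is needed.

Only physical decay changes the activity. If N cells initially carry activity a each, the true activity after t hours is N × a × 2^(−t/78.4). The recovered fraction is therefore the measured regional activity, without decay correction, divided by that value. Calculate it for each capillary and average across scans as usual.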